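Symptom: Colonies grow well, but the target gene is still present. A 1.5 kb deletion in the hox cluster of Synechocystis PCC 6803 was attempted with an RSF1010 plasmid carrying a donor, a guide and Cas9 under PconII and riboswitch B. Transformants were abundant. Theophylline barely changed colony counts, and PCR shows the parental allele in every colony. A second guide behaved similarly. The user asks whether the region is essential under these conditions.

Calling the region essential would mistake a probable lack of cutting for biology. Effective cutting should kill many cells, whether or not the deletion is viable. Each cell holds around twenty chromosomes, and PconII can keep Cas9 harmless before induction yet supply too little afterwards. Raise induced expression while keeping leak low.

1. Rebuild in this order: Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9. Copy promoter and leader together, since their effects have not been separated. LacI and IPTG are unnecessary. Avoid riboswitch C, which is feeble and leaky at once.
2. Include the guide and a donor with arms of roughly 350 bp.
3. Include PnrsB driving MazF with an LVA degradation tag, which limits early toxicity. The host provides the nickel regulators.
4. Select transformants without inducer, in parallel with a control that expresses no Cas9. Far fewer colonies than the control suggests leak.
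5. Suspend three fresh colonies separately at an OD730 of 0.2. Plate fivefold dilutions with and without 0.25 mM theophylline. Look for heavy killing relative to the control. Doubling the dose tends to lose cells without improving editing.
6. After 10–14 days, screen green, unbleached colonies for absence of the parental allele. Restreak mixed colonies on theophylline. For a deletion this large, expect only some survivors to be edited.
7. Compare constructs by multiplying the surviving fraction by the edited fraction of survivors.
8. If killing remains slight, check for escape mutations and redesign the guide. Where its position is fixed, try E* with Ptrc weakened by the BBa_J23104 −10 box for a weak guide, or LVA-tagged Cas9 for an overly strong one.
9. Cure edited clones on nickel, because the vector otherwise persists. Screen several colonies, as roughly a quarter to three quarters lose it.

Support for this design comes from few loci, so rely on your controls, and repeat the comparison in any other host.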